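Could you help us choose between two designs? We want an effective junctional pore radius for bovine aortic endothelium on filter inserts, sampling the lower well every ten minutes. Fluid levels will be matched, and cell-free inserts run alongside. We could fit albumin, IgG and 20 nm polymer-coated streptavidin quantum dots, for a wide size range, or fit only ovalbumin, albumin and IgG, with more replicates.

Most people would ask about the filter's own resistance, but your cell-free inserts let you correct for it. The harder issue is that the first design puts chemically unlike objects on a single curve.

A fit of that kind attributes every difference in rate to size. If one object has an additional pathway, the model can accommodate it only by distorting the pathway it knows about, and a point at the end of the range pulls especially hard.

The dots would be that point. On rat microvascular cells grown over a capture surface, they seem to pass through cell bodies, perhaps helped by their coating, and their resting apparent permeability can be around fourfold that of an albumin-sized protein. Some of that signal may be dots held in cytoplasm, which would never reach your lower well, so I can only suspect the same of bovine cells on filters. Any such passage would inflate your pore radius or wreck the fit.

Take the protein design, because permeability follows size only within a common route. Correct each value using 1/P(cells) = 1/P(total) − 1/P(blank), and confirm that it falls as protein size rises. If the dots still interest you, run them on spare inserts at about 0.1 µM in 1% albumin, and image them against cell borders and nuclei. Diffuse signal over the cell bodies, together with faster arrival below than the protein curve predicts, would support a separate pathway. In that case, report their rate separately and leave it out of the radius calculation.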